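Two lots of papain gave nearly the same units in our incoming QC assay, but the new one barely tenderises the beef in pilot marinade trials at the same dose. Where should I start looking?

Start with your QC buffer. Papain assays usually include cysteine and EDTA, which revive reversibly oxidised enzyme that stays inactive in a marinade. Retest both lots with and without them. If the new lot depends more on activation, try food-grade cysteine in the marinade or request a replacement.

Next, consider the substrate. Equal units on casein or BAPNA can hide different blends of papaya proteases with different effects on meat. Compare the lots on Azocoll or beef myofibrils in your actual marinade at process temperature, and ask the supplier whether the purification, carrier or sulfite content changed.

Confirm by cooking and shear testing slices from one muscle, using no enzyme, the old lot, and the new lot at one, two and four times the dose. Add whichever assay tracks tenderness to incoming QC.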